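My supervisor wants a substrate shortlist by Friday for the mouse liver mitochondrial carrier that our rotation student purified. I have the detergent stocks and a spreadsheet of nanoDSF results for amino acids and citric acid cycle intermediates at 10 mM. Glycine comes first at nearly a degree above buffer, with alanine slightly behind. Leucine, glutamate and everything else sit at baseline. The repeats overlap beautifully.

It is tempting to picture a pocket too small for leucine. But what would I see if the true substrate were missing from the plate? Quite possibly this same spreadsheet, since glycine and alanine can give unrelated carriers an extra half degree to one degree at only 10 mM. More repeats would not separate those explanations.

Changing the protein would. I need our oxoglutarate, ADP/ATP and phosphate carriers, in conditions as close to the mouse protein's as possible. Each protein, mine included, gets both amino acids at 10 and 50 mM plus its own blank. I'll work out Tm minus blank, get the spread from separate purifications, and line the proteins up dose by dose. I won't just discard everything below a degree, because that estimate comes from very few carriers.

A compound makes the shortlist if it singles out our carrier, and then it goes into liposomes. If the comparison isn't finished by Friday, I'll say that both hits may be nonspecific, that nothing convincing has emerged, and that we should screen more widely.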